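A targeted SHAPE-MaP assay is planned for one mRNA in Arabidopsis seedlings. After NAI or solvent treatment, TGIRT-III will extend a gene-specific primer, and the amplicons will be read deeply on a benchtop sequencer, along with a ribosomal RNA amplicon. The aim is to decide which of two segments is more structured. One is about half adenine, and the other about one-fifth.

Each position's signal is its treated mutation rate minus its control rate. This is approximately the product of the nucleotide's availability, its modification efficiency when available, and the probability that the enzyme records the adduct. Reading signal as structure assumes that the last two factors are comparable across bases.

That assumption needs testing, because in NAI-probed seedling mRNA copied by TGIRT-III, the usually responsive adenine rises least. Evidence is sparse, and the responsible factor is unidentified. Targeted sequencing retains both the chemistry and the enzyme.

For a segment with adenine fraction f:

mean signal = f × (adenine mean) + (1 − f) × (mean of other bases).

Thus a low adenine mean weighs more heavily at f = 0.5 than at f = 0.2, however deeply you sequence.

It follows that you should plot each base's cumulative treated and control rates before normalizing. If adenine falls behind, hold availability roughly constant by comparing bases at known accessible, unpaired ribosomal sites. A persisting deficit implicates the assay, while its disappearance suggests real pairing or shielding in the mRNA. Then set f to zero by excluding adenines, and call one segment more structured if its lower signal survives.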